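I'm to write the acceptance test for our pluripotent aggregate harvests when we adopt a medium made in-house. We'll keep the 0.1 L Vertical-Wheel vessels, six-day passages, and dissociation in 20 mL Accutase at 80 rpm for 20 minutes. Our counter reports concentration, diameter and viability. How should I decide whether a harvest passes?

All those readings describe what is left after processing. If processing removes one kind of thing, the leftovers misrepresent the input. Bacterial sequencing profiles go wrong this way when reads from a related gene are discarded, taking most of certain species' counts with them.

My discarded reads would be lysed cells, and I could pass a harvest without knowing they had existed. In a new medium, stirred digestion can lose 30–70% with viability above 80%. Ours may or may not.

I'll make recovery the test: cells harvested divided by cells present beforehand. For the denominator, I'll pellet 3 mL of suspended culture, digest gently in 1 mL Accutase at 37°C for 20 minutes, triturate, count and scale up. Enzyme time matches, so a deficit would point towards shear. Replicate harvests in our old medium will set the pass mark.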